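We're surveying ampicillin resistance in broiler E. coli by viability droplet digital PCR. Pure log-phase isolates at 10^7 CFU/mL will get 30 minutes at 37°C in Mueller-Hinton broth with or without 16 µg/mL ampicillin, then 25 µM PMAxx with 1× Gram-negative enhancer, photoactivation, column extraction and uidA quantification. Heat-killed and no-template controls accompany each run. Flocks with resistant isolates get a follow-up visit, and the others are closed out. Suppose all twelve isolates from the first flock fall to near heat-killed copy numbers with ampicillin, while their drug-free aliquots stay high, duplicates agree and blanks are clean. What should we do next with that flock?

Twelve isolates dropping to the heat-killed level looks like a susceptible flock, but closing it out is final, so we should consider how else those copies could vanish. Failed extraction or PCR inhibition fits badly, since the drug-free aliquots stay high and duplicates agree. Those aliquots also show that PMAxx and enhancer aren't simply entering every healthy cell. Twelve isolates could miss a rare resistant strain, although that is a limit of our survey's sampling and doesn't explain these readings.

What we haven't controlled is ampicillin and enhancer acting together on a cell that would survive. PMAxx reports whether dye can reach DNA. Resistant broiler E. coli usually rely on a periplasmic beta-lactamase, so some drug can reach its targets before being cleared. Modest, recoverable wall stress followed by a reagent that helps dye cross the Gram-negative envelope might then silence living cells. Our untreated tubes have no such stress, and our heat-killed ones are meant to go dark. Neither tells us that a resistant isolate would stay high.

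The timing gives us more reason to wonder. Ampicillin kills through growth and wall failure, and 16 µg/mL is only a few times a typical susceptible MIC. After just thirty minutes we would expect some lysis, some intact filaments and differences between strains. Near-complete loss in all twelve is surprisingly tidy, particularly when ampicillin resistance is common in broilers. They could all be susceptible, perhaps as one clone, but dye entering damaged survivors would look identical. We can't say that has happened, only that the risk is substantial enough to make this result unsafe for closing a flock.

We'll keep the flock open and run broth microdilution ampicillin MICs on the same twelve isolates, letting those decide the visit. Alongside, we'll put a known beta-lactamase-producing E. coli through the exact PMAxx procedure. If its signal also collapses, the assay cannot classify flocks in its present form. That costs us about a day.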